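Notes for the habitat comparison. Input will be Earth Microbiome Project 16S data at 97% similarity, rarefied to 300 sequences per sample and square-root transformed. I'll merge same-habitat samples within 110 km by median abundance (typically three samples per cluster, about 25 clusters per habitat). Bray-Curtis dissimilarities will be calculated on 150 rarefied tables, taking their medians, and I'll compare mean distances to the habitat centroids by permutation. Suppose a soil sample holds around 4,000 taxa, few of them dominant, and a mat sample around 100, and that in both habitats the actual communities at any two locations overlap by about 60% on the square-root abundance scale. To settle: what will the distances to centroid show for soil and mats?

The true dissimilarity is about 0.4 in both habitats, so fully sampled communities would each lie roughly 0.28 from their centroid. But can 300 reads recover that overlap equally well in both?

In mats, they average three reads per taxon and capture most of the abundant members, so dissimilarity should rise only modestly, to roughly 0.5. In soil, they can detect at most 7.5% of the taxa, mostly as singletons. Even two draws from the same soil would share few taxa, so dissimilarities between locations will be roughly 0.9 or higher.

Taking medians of three samples zeroes any taxon seen in only one, leaving soil profiles sparser still. The 150 rarefactions merely reproduce the same bias precisely. I need much deeper sampling, checking that dissimilarities level off, and a null comparison made by resampling one pooled community per habitat.

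As planned, soil will appear far more dispersed, at roughly 0.65 against 0.35 for mats and probably with a significant test, although real turnover is equal.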